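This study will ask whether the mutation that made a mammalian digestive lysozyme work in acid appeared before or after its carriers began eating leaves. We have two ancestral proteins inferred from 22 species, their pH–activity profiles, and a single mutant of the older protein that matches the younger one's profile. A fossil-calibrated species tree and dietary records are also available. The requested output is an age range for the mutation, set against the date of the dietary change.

Confirm the mutation's branch with dense sampling before dating it. Sparse sampling can merge later, independent gains into one ancient change, making the age too old even though the mutant works.

We will add all usable homologs, especially early-branching descendants and close outgroups, then re-estimate the tree and ancestors. We will check the site's posterior probabilities, count its origins and retest candidates in the revised older protein. Only a substitution whose placement and effect both hold will be dated as the likely cause. Unchanged pH profiles will not count as confirmation of placement.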